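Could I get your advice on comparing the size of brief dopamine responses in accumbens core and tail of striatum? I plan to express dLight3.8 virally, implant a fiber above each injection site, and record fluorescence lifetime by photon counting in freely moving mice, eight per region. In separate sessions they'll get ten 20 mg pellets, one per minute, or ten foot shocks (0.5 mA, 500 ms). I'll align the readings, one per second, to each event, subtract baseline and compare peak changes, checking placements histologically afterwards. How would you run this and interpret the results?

Let's follow one burst of dopamine. It is released over a few hundred milliseconds, and most is recaptured or diffuses away. Some binds the sensor, which stretches the signal by its own unbinding time. We then collect a fraction of the emitted photons and pool them into one lifetime per second, leaving behind when in that second they arrived.

How much does that cost? As a rough illustration, a signal decaying with a 0.3 s time constant keeps about 30% of its peak in a well-aligned one-second bin, whereas one with a 1 s constant keeps about 65%. Equal peaks could thus appear twofold different. Slow sensor unbinding would narrow that gap, but we cannot assume matching time courses when release patterns and clearance differ between regions. A 500 ms shock response can also straddle two bins, and pellet responses smear further if we align to delivery while retrieval time varies. Averaging ten trials won't restore the peak.

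Next we subtract baseline. This removes the offset but also discards our position on the sensor's curve. Bound sensor is brighter and binding saturates, so the same dopamine increment gives a smaller lifetime change where resting dopamine is higher. That matters if the regional baselines differ appreciably.

I would keep the animals and stimuli but acquire at roughly 10 to 20 Hz, using photon time tags or faster frequency-domain detection. Since shorter bins are noisier, we can pool photons across aligned trials and use fast intensity as a check on shape. We should timestamp shock onset and pellet retrieval, run pellet sessions first, and report absolute baseline, peak and area.

At one reading per second, we will probably still see the broad preference of core for pellets and tail for shocks. However, the peaks will be underestimated, probably unequally, so we should treat them as one-second average sensor responses and not as a comparison of peak dopamine.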